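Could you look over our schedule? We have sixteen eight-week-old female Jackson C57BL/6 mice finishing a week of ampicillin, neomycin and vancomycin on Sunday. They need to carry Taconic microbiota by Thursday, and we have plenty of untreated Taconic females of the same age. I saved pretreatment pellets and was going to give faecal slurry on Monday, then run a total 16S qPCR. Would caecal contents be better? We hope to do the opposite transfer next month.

Changing the slurry will not buy you time, as either material needs about a week. Use your Taconic females as cage mates instead, which should make the recipients donor-like in about a day.

Switch to plain water on Sunday. On Monday, put each recipient with one donor in a fresh cage with autoclaved bedding, food and water, and skip the gavage. Collect pellets on Tuesday, on Thursday and weekly afterwards. Keep pairs together for two weeks if you can, since stability after earlier separation is unknown.

Sequence those pellets. Your qPCR would probably look normal by Thursday even if you transferred nothing, because numbers recover ahead of composition. Success means that recipients carry nearly as many Taconic-specific variants as donors do and few Jackson-specific ones. Reserve some mice as antibiotics-only controls, and sample untreated animals from both colonies alongside them.

Treat next month's transfer as a new problem. Native bacteria can rebound and leave gavage ineffective in one direction although it works in the other. Whether co-housing prevents this is untested, so first follow donor and native variants in a four-week pilot.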